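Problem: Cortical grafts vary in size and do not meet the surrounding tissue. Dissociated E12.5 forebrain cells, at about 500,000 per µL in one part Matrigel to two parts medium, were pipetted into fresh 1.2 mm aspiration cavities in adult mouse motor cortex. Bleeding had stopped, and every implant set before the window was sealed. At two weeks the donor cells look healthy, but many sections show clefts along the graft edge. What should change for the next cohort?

The mix may be too rich, so try less Matrigel before adding more. Resuspend the cells in one part cold Matrigel to four parts medium, and allow 10-30 minutes before sealing. At roughly 2 mg/mL protein, this falls below the usual 3-4 mg/mL for a firm gel, yet it holds packed cells in a small cavity and tends to fill it more evenly. Diluting to 1:5 may improve vascularization but tends to give smaller grafts. Results differ between laboratories, so compare 1:3, 1:4 and 1:5 with your lot, checking area, borders and vessels at two weeks.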